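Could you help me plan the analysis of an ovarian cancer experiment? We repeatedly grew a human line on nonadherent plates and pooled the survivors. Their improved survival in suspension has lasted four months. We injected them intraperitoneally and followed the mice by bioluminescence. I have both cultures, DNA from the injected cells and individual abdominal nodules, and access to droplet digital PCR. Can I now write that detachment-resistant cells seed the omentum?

First establish whose descendants are in those nodules. Your pool can keep its survival advantage while sheltering many parental-like cells, which could account for nearly all the light you imaged.

1. Isolate clones from the pool, retest survival in suspension, and profile them against the parent. Seek a heritable variant confined to the resistant population.

2. Design human-specific droplet assays for that variant and a reference locus with equal copy number in both populations. Check them on known mixtures and mouse DNA to establish accuracy and a detection limit.

3. Calculate the resistant fraction as (variant concentration/reference concentration) × (reference copies per cell/variant copies per resistant cell).

4. Set each nodule's fraction beside that of the injected batch. This comparison matters most. Confirm it with an independent marker, because variants can be lost.

Make your claim only for nodules where you recover resistant cells, and state their share. If they dwindled, they were disadvantaged in this mixture and host, and injecting them purified will test whether they can seed alone. If you find no marker, consider repeating with barcoded, characterized clones.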